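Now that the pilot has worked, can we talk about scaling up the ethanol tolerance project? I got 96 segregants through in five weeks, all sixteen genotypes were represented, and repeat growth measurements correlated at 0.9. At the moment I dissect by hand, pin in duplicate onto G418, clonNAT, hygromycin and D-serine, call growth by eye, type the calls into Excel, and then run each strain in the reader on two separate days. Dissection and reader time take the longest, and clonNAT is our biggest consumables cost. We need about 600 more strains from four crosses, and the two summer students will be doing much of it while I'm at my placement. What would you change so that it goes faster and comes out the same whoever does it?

The biggest saving is to run each strain in the reader once. With repeats correlating at 0.9, extra segregants tell you more about a genotype than second readings do. Randomize genotypes and crosses across plates, include the same parents and controls on each, and repeat about 10 percent, plus any failed curves. Keep two runs if you need to rank individual strains. Fix the starting OD, add ethanol just before use, and seal plates identically, since evaporation changes the dose.

I'd keep dissecting, because 600 strains is only about 180 tetrads with good viability, and 2:2 segregation catches many scoring errors for free. Dissect in batches while earlier strains are in the reader. Random spores are faster if your strains already carry a haploid selection marker, but otherwise bring in diploids.

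Pin once per drug, with positive and negative controls, which halves your clonNAT use without lowering the dose. Photograph plates at a fixed time and have a script call growth, flag borderline colonies and write the genotype sheet. Test it against your pilot strains, and for the three antibiotics, retest only flagged calls.

Add colony PCR for the dsdAMX locus. D-serine calls can be wrong much more often than antibiotic calls, even with good controls and matching duplicates, and miscalls distort that gene's effect and interactions. Your plates may be fine, so type the 96 pilot strains now, positives and negatives alike. If they all match, spot-check each new cross. Otherwise, have the students type that locus in every strain.

Before you leave, have each student take the same 24 pilot strains through a written protocol, blind. Then split every cross between them, so that operator and cross aren't confounded, and have them upload images and control curves for you weekly.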